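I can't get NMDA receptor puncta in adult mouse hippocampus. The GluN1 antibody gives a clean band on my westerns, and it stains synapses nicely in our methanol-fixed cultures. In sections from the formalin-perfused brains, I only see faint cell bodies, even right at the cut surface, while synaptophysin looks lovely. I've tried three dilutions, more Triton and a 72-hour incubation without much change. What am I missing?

You're most likely missing antigen retrieval. Formalin cross-links the postsynaptic density and buries GluN1, which extra Triton or time won't fix.

Try pepsin at 1 mg/mL in 0.2 M HCl at 37°C, testing 2, 5 and 10 minutes alongside an undigested section. Wash well in PBS, then stain normally. Look for puncta in stratum radiatum apposed to synaptophysin, and choose the shortest time that works. Mount fragile sections on adhesive slides first, and stick to one pepsin lot, since activity varies.

If digestion wrecks the tissue or your co-stain, try citrate at pH 6 and 80°C for 30 minutes, though it's less dependable here. With new animals, I'd use fresh-frozen sections fixed in methanol at -20°C for 10 minutes, which your antibody already tolerates.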